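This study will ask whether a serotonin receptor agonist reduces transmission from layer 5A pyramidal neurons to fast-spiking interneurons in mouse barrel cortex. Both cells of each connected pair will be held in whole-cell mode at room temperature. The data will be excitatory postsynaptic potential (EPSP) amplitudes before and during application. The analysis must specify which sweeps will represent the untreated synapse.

Each amplitude is produced by firing a patched neuron, so later sweeps come from a cell that has been held and stimulated for longer. At the equivalent connection in rat somatosensory slices, that cell's transmitter release rises and untreated EPSPs nearly double over 20–30 minutes. Whether mice share this behaviour is unsettled, but if they do, an early baseline could conceal the agonist's inhibition.

We will first follow about five untreated pairs for 50 minutes, starting promptly at presynaptic break-in and evoking two spikes at 10 Hz every 10 seconds. An access resistance change above 15% will exclude a recording. We will plot amplitude against time and compare amplitude, failures and paired-pulse ratio (second EPSP divided by first) between the opening and closing ten minutes.

If these pairs are flat, we will use an ordinary baseline. If they grow, we will report the first ten minutes separately, stimulate until the plateau, and take 50–100 flat sweeps as the baseline. Agonist and vehicle groups will then be compared at equal recording times with identical stimulation.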